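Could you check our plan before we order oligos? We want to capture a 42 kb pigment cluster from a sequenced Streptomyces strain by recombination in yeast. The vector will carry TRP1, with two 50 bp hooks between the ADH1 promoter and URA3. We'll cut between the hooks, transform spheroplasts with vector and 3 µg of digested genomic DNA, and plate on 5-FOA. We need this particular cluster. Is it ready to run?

Look at where the hooks sit. The parts that must find your target are squeezed inside the device that removes background. When one stretch of DNA serves two purposes, the limits of one constrain the other, and you can end up rejecting failures efficiently while making few successes.

Here, the gap between promoter and gene tolerates only about 130 bp, which keeps the hooks short. Such hooks can yield no clones, probably because they recombine poorly, and you might wrongly decide that the cluster is unclonable.

I'd redesign, because long arms are compatible with counter-selection if they lie outside the cassette. Amplify about 1 kb at each boundary, within the genomic restriction fragment, keeping genomic order and orientation. Assemble left arm, promoter, short linker with a unique PmeI site, URA3, right arm. Cut at PmeI. Reclosed vector expresses URA3 and kills its host, whereas recombination at both arms removes the cassette. The evidence is too thin to promise a yield, so plate on 1 mg/ml 5-FOA without tryptophan and screen by PCR for both ends and the middle.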